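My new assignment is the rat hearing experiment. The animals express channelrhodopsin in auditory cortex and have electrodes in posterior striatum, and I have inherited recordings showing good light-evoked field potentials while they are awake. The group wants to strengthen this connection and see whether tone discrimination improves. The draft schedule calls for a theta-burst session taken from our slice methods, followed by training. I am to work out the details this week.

The whole schedule depends on theta-burst strengthening this connection, and I do not know that it does. Slice protocols can work in awake animals, as theta-burst does at mouse thalamus-to-cingulate synapses. Yet from mouse orbitofrontal cortex to dorsomedial striatum, theta-burst and 5 Hz leave responses roughly at control values, whereas minutes of 60 Hz depress them heavily. That picture is thinly supported and laboratories get differing results. I cannot assume success or failure in rats, so I will find out before training starts.

First, I will set the power for reliable responses, then try 15 ms pulses every five seconds, for 30 minutes before induction and 30 afterward.

Second, I will compare theta-burst, a low-frequency train and a sustained fast train, staying within the rates our opsin can follow. It may not manage 60 Hz as Chronos does. Similar frequencies do not make protocols interchangeable, since pattern and pulse count also differ. Most importantly, a time-matched group will receive nothing except test pulses, so that I can measure drift.

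Third, I will score peak-to-peak size in the 100 ms after each flash, keeping electrodes whose baseline responses are significantly larger than the signal in the 100 ms before it.

Fourth, I will bin by minute and calculate 100 × amplitude / mean baseline amplitude. Plasticity is whatever change remains after subtracting the control group's change.

Fifth, I will average each rat's electrodes and put a confidence interval on the effect across rats, because neighboring electrodes are not independent.

Finally, a null needs evidence that cortex spiked and that the response was capable of changing. Sustained 60 Hz is only a candidate positive control here. I will also film movement, and remember that a changed field potential might reflect cortical excitability. Tone training can begin once something reliably raises the response above controls.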